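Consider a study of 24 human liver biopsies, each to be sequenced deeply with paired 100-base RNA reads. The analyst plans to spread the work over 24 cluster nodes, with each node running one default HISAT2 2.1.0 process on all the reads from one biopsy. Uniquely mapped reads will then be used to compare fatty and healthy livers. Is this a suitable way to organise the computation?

Parallel alignment needs care when the reads of a single sample are shared among independent HISAT2 runs. Some reads that would otherwise have several placements are then reported as unique, although the alignment rate hardly changes.

In this design, each process receives an entire biopsy. No sample is divided, so running the 24 jobs side by side is equivalent to running them one after another. There is no need for an extra comparison or special options. The analyst should align the biopsies as planned and count unique reads in the usual way.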